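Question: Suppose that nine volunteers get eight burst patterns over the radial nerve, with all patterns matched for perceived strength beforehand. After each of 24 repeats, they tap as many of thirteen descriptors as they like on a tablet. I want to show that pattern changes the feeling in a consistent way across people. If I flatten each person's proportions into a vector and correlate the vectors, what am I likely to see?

Best answer: Reviewers usually ask whether intensity explains everything, but your strength matching addresses that.

Correlating vectors requires each position to mean the same thing in both. When people use their own coding habits, equivalent information lands in different positions and looks unrelated.

Your positions are tied to descriptors, and my "drumming" may be your "pulsing". You are therefore likely to see a correlation that understates agreement, perhaps badly, and to doubt an effect that is really shared. Taking out each descriptor's mean still leaves my change and yours in different places.

Fill the vectors with distances between patterns instead. For each volunteer separately, run PCA on the proportions from felt trials, centring without scaling, and retain 95% of the variance. List the Euclidean distances for the 28 pairs of different patterns. Each position now refers to the same pair for everyone, so correlate those vectors across volunteers and average the results.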